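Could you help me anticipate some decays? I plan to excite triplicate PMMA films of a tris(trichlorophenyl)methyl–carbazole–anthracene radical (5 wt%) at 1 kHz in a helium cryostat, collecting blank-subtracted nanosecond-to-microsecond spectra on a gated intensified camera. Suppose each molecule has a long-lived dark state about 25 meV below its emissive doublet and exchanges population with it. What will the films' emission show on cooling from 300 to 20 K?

The dark state stores population and returns it thermally. For 25 meV, the Boltzmann factor is roughly 0.4 at 300 K, 0.05 at 100 K and below one millionth at 20 K.

Could aggregation obscure this? At 5 wt%, these bulky, twisted molecules average roughly 3 nm apart, immobilized in PMMA. Occasional close pairs might add a red tail, but are unlikely to override intramolecular exchange.

Expect prompt nanosecond emission followed by a delayed tail with essentially the same doublet spectrum. On cooling, the tail will become slower and fainter, its lifetime approaching the dark state's own. By 20 K, thermally activated emission will be frozen out, leaving mainly the prompt component.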